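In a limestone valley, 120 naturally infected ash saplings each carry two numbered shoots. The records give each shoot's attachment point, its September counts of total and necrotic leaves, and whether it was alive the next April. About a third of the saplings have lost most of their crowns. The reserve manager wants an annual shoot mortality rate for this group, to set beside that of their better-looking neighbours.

Dividing dead shoots by tagged shoots is the standard calculation, but it assumes that both groups supply comparable shoots. As a crown dies, tags increasingly land on vigorous collar sprouts. These can suffer much less necrosis and mortality than branch shoots, even with more leaves exposed to infection.

Suppose a fraction f of N shoots are sprouts with mortality s, while ordinary shoots have mortality m. Expected deaths total N(1 − f)m + Nfs, so:

pooled mortality = (1 − f)m + fs.

With s near zero, a sample that is one third sprouts understates m by a third. Because f tends to rise with crown damage, the worst trees are flattered most.

Therefore estimate m and s separately in each crown group, initially classing shoots with more than 20 leaves as very vigorous. Omit shoots killed by girdling below their annual growth. Give the pooled rate only as a sensitivity check.

Low sprout mortality rests on sparse evidence, so plot both outcomes against leaf count and attachment point. Even zero deaths among n sprouts allows mortality up to about 3/n at 95% confidence, or more with clustering.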